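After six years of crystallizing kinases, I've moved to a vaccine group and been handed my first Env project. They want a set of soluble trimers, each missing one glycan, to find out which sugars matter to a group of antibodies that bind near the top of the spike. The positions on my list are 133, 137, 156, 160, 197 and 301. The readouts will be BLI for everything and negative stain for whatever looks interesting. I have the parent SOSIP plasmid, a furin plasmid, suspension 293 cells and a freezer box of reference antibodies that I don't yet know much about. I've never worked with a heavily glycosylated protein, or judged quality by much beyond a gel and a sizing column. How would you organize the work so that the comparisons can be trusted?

Make every mutant alongside the parent, and show that each is properly folded before interpreting lost binding. Misfolded Env can look fine on a sizing column.

- Confirm each site exists in your strain using HXB2 numbering. Substitute Gln for Asn, checking for overlapping glycosylation sites, and sequence the whole insert.
- Transfect 250 to 500 mL at about 4:1 Env to furin, without kifunensine, and harvest around day six.
- Purify everything on 2G12 or Galanthus lectin, followed by sizing. Avoid PGT145 capture, which depends on the apex you're altering.
- Check cleavage on reducing and nonreducing gels, and stain every variant to confirm intact trimers before adding Fab. Losing 156, 197 or 301 can loosen the trimer.
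- From the freezer box, use 2G12 for loading, PGT151 for cleaved trimer, and 17b and a V3 antibody such as 19b for opening. PG9 and PGT145 should lose binding without 160, and may without 156. PGT128 usually weakens without 301.
- For BLI, capture IgG to equal levels and start with 200 nM trimer, then titrate the differences. Report binding relative to parent, since avidity distorts affinities.

Watch for gains too. Some V2 antibodies need an open trimer, so losing 156 can help them by loosening the apex. If such a Fab appears only on single protomers with the parent, try staining it with N156Q before concluding that it breaks trimers, though this may not work in every strain.

Repeat important hits with a fresh preparation and a second mutation, changing the site's Ser or Thr to Ala, to separate sugar loss from side chain effects. If possible, get glycopeptide mass spectrometry on the parent, because a partly occupied site can look falsely unimportant.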